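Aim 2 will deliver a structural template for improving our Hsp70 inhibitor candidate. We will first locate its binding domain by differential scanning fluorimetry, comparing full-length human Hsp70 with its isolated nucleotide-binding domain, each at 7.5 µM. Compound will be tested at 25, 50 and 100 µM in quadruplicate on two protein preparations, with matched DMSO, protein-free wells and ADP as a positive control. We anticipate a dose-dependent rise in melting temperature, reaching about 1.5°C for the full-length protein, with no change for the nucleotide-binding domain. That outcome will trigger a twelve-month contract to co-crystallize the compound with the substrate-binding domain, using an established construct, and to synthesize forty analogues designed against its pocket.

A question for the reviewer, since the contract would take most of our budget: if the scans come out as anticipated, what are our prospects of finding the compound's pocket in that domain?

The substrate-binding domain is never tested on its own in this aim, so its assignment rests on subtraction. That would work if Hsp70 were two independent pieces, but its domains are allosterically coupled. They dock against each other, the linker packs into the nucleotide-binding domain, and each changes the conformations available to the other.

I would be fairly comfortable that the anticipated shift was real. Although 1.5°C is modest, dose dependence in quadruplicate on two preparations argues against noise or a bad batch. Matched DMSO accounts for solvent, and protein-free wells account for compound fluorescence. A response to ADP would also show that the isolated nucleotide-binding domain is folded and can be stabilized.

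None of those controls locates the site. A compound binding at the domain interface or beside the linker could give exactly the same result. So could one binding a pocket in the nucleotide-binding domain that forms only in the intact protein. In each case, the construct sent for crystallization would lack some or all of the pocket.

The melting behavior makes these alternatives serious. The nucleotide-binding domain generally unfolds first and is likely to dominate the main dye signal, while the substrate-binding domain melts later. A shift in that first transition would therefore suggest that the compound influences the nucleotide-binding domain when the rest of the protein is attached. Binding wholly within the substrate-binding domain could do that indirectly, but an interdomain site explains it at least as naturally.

All of these readings assume that the compound has a defined site, and that assumption needs testing first. A roughly thirteenfold excess over protein would be buying only 1.5°C. Specific ligands can give shifts that small, but so could weak, scattered contacts with the hydrophobic surfaces a chaperone uses to grip substrates. Removing those surfaces would remove the shift, and neither replication nor dose dependence would tell the two explanations apart. You risk spending most of your budget looking for a pocket that does not exist.

I would hold the contract until an independent measurement, such as surface plasmon resonance, shows saturation at about one compound per protein. Require that of the crystallization construct itself, which also deals with a possible interdomain site. Alongside your scans, run CHAPS at the compound's concentrations on both proteins as a nonspecific comparison. Detergent effects differ among proteins and laboratories and can go in either direction, so measure your own. If the detergent reproduces the pattern and binding never levels off, do not commission the crystals or analogues.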